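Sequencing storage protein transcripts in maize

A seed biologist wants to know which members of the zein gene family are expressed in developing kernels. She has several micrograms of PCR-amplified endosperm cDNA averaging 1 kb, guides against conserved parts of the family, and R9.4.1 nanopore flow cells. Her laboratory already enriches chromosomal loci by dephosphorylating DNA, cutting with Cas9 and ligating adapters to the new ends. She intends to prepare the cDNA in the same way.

She should first block the cDNA's 3′ ends. Picomoles of ends ≈ 3 × micrograms ÷ mean kilobases, so 2 µg carries 6 pmol, thirty times as much as equal input of 30 kb DNA. Phosphatase leaves their hydroxyls intact, and these apparently join one adapter strand while the motor-bearing strand stays unligated. Such adapters survive cleanup and can occupy over half the available pores without delivering inserts.

Incubate 2 µg cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer for two hours at 37 °C. Inactivate (75 °C, 20 minutes) and bead-purify. Dephosphorylate, inactivate the phosphatase and cut as usual.

Bound Cas9 shields one cut end, so digest it with thermolabile protease (56 °C for 10 minutes, then 70 °C for 15, adjusted for the enzyme). Expect roughly fourfold more data from digestion alone. Then dA-tail, ligate and clean up.

Evidence is limited to abundant human targets, so check that adapter occupancy is near zero during the first half hour.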